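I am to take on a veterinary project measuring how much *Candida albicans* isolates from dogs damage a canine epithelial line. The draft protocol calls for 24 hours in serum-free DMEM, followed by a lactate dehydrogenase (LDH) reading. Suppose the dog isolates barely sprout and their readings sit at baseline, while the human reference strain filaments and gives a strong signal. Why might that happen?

I need to compare media before I blame host adaptation. Provided the cells tolerate RPMI-1640, I'll run five isolates and the reference in it and in DMEM, both free of serum and phenol red, under CO₂. I'll use one yeast per 100 cells plus a higher dose, give each medium uninfected and full-lysis controls, look for hyphae at 4 and 24 hours, and finish with LDH.

My reason comes from human vaginal isolates. They can filament poorly in shaken, serum-free DMEM, where the reference forms hyphae, and most filament in buffered RPMI. Dog isolates may or may not share that behavior.

Since damage in RPMI needs candidalysin, a hyphal toxin, a shortage of hyphae is a plausible explanation. But missed damage in DMEM is only anecdotal, and buffering, format or too small an inoculum could be responsible.

If only RPMI works, I'll move to it. If more yeast rescues DMEM without saturating the reference, I'll keep that dose. If the isolates stay silent in both, I'll extend the infection or try another medium before calling them harmless.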